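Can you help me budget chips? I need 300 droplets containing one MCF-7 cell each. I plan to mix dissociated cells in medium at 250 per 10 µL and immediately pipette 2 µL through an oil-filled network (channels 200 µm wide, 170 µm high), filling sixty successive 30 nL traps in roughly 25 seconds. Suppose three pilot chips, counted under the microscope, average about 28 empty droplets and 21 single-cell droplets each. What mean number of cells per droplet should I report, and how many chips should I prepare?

Each trap samples a fixed volume of suspension, so well-dispersed cells follow a Poisson distribution. At 25 cells per µL, a 30 nL droplet averages 0.75 cells, predicting 47% empty and 35% single-cell droplets, or about 28 and 21 per chip.

Settling could distort this if it held cells back during loading. They sink at very roughly 5–10 µm per second, enough to cross much of the channel height in 25 seconds, but the liquid moves at about 2 mm per second and recirculates within the plug. More decisively, appreciable loss or uneven delivery would increase the number of empty droplets, and both your counts match the prediction. Settling is not affecting your yield.

Report a mean of about 0.75 cells per droplet; the empty fraction independently gives −ln(28/60) = 0.76. At 21 singles per chip, fifteen chips yield about 315, with a standard deviation of roughly 14, so you could occasionally fall short. Prepare sixteen, which should give about 336.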